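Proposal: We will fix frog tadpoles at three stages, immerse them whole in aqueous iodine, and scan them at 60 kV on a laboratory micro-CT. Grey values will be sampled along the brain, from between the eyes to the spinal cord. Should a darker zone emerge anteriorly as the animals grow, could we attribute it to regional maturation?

Review: Part of the sampling path runs between two compact bodies that may become very opaque. Such pairs filter out a beam's low-energy photons, and the reconstruction renders this as a dark band joining them, whatever lies there.

Iodine-stained fish lenses absorb enough to cause this beam hardening. I can only suspect it in tadpoles, but growing lenses could deepen the band at each stage and convincingly mimic maturation. The attribution would be unsafe.

Please remove both lenses before staining in a few animals per stage. Make a small incision at the corneal margin, free the lens, and leave the eye cup in place and the braincase closed. Stain and scan these beside intact siblings. If the lenses are responsible, the dark zone and any orbital streaks should fade, in which case prepare the whole series without lenses.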